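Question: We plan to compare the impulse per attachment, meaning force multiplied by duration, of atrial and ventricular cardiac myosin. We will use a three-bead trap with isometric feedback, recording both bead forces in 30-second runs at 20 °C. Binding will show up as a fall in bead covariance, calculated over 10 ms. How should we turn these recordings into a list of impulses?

Best answer: Both factors in your product depend on knowing when a state ends, and you will be inferring that from an indirect signal. Whenever such a signal can lapse while the state continues, one long episode gets recorded as several short ones. Anything measured "afterwards" may then really be measured during it.

Under feedback, covariance can rise for less than about 5 ms while cardiac myosin stays bound, possibly because a conformational change moves both beads together. Taking that rise for detachment cuts the duration. It also pulls the early fragment's force toward zero, because its baseline is read under load. You would underestimate impulse on both counts, and not necessarily equally for the two myosins.

Find candidates where covariance goes from the unbound mean to the bound mean and back, but treat them as provisional, since the spikes can pass even that test. Before filtering or measuring anything, merge neighbours whenever the gap is shorter than twice your window, here 20 ms, and force on the motor bead, whose trap is steered, does not return to baseline. You need both conditions, as timing alone would join real rapid rebindings.

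Then discard events under 20 ms. Average force from 2 ms after attachment to 2 ms before final detachment, subtract the relaxed baseline that follows, and multiply by the whole merged duration.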